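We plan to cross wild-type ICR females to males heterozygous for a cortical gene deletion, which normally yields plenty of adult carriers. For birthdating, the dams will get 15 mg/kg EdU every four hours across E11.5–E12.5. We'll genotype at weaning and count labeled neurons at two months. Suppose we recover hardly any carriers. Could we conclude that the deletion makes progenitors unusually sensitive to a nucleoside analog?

The usual worry, that the mutation impairs mothering, doesn't apply, because your dams are wild type. What concerns me is that you would count offspring only after repeated treatment of the mother, delivery and weeks of nursing. When a procedure can itself remove whole litters, any class of offspring becomes scarce, whether or not it is especially vulnerable.

Your injection series is such a procedure. In ICR dams, it leaves almost no surviving pups at this stage, with no deletion needed. You would probably be short of wild-type littermates too, and could credit the gene with deaths caused by the schedule. Nor would those deaths establish analog sensitivity, since drug toxicity and handling stress haven't been told apart.

For animals that must grow up, survival limits injection frequency before S-phase coverage does. The roughly 60% survival with four-hour spacing at E10.5–E11.5 doesn't carry over to your day. Use four doses of 15 mg/kg at six-hour intervals, which permits rearing and labels about five times as densely as a single dose. Pilot it, log and genotype dead pups where possible, and compare carriers with their own littermates.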